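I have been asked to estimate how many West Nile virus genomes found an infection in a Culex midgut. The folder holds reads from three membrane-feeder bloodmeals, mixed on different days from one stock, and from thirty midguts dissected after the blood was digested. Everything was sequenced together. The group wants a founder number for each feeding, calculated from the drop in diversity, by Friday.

My estimate will be roughly N = 1/(1 − π_midgut/π_meal), where π averages 1 − Σp² across sites and p is each allele's frequency. Anything that inflates the meal's π makes the bottleneck look tighter, so the meals come first.

That RNA sat in blood, which can leave a batch-specific excess of rare G>U calls, probably through guanine oxidation. Sequencing together cannot equalize earlier damage, and my read filters could pass it. A 2% cutoff might discard most of the real variants too.

I will match depths, retain rare calls and tabulate all twelve substitutions per sample in genome orientation, keeping G>U apart from C>A. Each X>Y rate is Y bases at consensus X sites over total depth there. Then I will plot calls along the genome, looking for scattered G>U enriched in meals but not midguts.

If one meal shows it, a clean sibling becomes its baseline. If all do, I will request stock sequence, or else exclude the affected G>U frequency range everywhere and flag those calls as uncertain. The evidence for this artifact is thin, so my spectra decide. I will calculate N with and without G>U.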